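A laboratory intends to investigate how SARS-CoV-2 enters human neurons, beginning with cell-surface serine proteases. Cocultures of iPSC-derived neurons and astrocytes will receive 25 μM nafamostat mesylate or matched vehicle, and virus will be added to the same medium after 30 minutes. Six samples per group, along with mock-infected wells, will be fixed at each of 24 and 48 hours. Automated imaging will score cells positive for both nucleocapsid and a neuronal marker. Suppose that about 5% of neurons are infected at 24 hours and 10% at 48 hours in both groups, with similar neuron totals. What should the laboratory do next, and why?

My first question is whether nafamostat had a fair chance to work. Its use as an entry blocker rests largely on airway-type cells, where TMPRSS2 activates spike at the surface. Neurons generally express little TMPRSS2, so a lack of effect is biologically plausible, but an inactive drug would give the same picture.

Nafamostat is a hydrolysable ester and is short-lived in blood, so I take that possibility seriously. However, it blocks TMPRSS2-dependent entry at roughly tens of nanomolar, and 25 μM is hundreds to a thousand times higher. Its target is exposed to the medium, 30 minutes is ample for inhibition, and the drug stays present when virus is added. More than 99% would have to disappear before or during initial entry, which seems unlikely with a properly prepared stock in culture medium. Later decay might weaken the 48-hour comparison, but it would hardly explain equal infection at 24 hours.

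I also wonder whether the low infected fraction could conceal inhibition. It could obscure a small contribution, but 5% leaves plenty of room to see the large fall expected if surface proteases were the main route. Similar neuron totals argue against selective cell loss disguising such a fall.

I would conclude that infection in these cultures does not substantially require nafamostat-sensitive surface serine proteases, and I would next test endosomal entry, where cathepsins can activate spike instead. The laboratory should titrate a cathepsin inhibitor such as E-64d and an independent inhibitor of endosomal trafficking such as apilimod, each alone and with nafamostat, using the same imaging and checking neuronal health. Comparing addition before infection with addition a few hours afterwards would help separate entry from later replication. I expect the endosomal inhibitors to reduce infection, with little extra effect from nafamostat. Testing the nafamostat stock on Calu-3 cells alongside is reasonable, but it need not delay that experiment.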